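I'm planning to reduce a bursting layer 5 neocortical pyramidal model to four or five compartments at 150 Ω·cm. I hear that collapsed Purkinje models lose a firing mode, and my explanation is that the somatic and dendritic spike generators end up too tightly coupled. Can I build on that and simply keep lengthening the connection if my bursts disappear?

Standard collapse conserves axial resistance but shortens the tree, and lengthening alone is an unsafe answer because pyramidal models can lose bursting with dendrites too long as well as too short.

What Purkinje models lose is tonic firing. In the rat model, a long, thin, active coupler plus refitted potassium accumulation restores it where added load cannot. Your explanation is the likely one there, but added axial resistance, rescaled channel densities or slower accumulation could also account for the recovery. Use a plan that doesn't depend on it.

Collapse your cell and keep that version if all its modes survive. Otherwise, place a thin compartment with dendritic channels after the soma and correct the dendritic membrane for lost area. At your 150 Ω·cm, scan its length in both directions with distal densities and potassium accumulation frozen. Separately scan accumulation, if you model it, without the coupler, and omit the coupler if that suffices. Should both fail, tune them jointly or retain more compartments. Let agreement with every mode of your full model decide the length.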